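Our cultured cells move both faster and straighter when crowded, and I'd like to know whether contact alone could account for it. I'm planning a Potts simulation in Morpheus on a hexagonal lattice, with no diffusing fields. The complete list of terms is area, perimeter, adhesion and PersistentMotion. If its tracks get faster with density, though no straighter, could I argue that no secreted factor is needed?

An argument from contact requires simulated bodies to obstruct each other as real ones do. Yours have nothing guaranteeing their cohesion, and a body that can divide around an obstacle and reassemble beyond it escapes the very interaction being studied.

In a Potts model, that means propelled cells shedding pixels and working through their neighbours, unseen in the tracks. This is probably how such models can gain speed with density without gaining persistence, which is just the mismatch you describe. You might abandon a real signal on the strength of impossible movements.

Don't interpret that speed-up until you've tested it in intact cells, where it can turn into a slowdown. Look at dense fields with cells coloured individually, and plot the proportion with disconnected parts against density, taking any periodic edges into account. Redo the series with ConnectivityConstraint as the sole difference, making sure that isolated cells still behave sensibly. Even success would show only that contact is sufficient, since excluding a secreted factor takes experiments. To make that narrower claim, require the connected cells to reproduce the rise in both speed and persistence.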